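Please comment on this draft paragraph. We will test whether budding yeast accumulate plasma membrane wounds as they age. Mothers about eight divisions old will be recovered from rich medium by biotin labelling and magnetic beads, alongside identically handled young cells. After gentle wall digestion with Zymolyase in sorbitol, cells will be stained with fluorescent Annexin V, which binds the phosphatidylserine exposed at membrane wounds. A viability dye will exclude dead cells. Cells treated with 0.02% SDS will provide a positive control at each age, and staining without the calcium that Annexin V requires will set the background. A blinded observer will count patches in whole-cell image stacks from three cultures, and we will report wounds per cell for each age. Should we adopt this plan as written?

An old mother reaches the microscope with a history that identical handling cannot match, so the issue is whether anything besides wounds could give her more patches.

Biotin labelling and bead capture might injure cells, but the young cells undergo both. Dead cells would admit Annexin V and stain internally, but the viability dye removes them. Older cells are more autofluorescent, which the calcium-free samples should reveal, and the SDS controls should expose any gross age difference in probe access.

Wall digestion is less easily dismissed. A mother of eight divisions carries about eight bud scars, while a young cell carries few or none. It is a known feature of yeast that these scars are rich in chitin, whereas Zymolyase mainly attacks glucan. Scar remnants can therefore stay on the spheroplast as stiff rings while the surrounding wall dissolves. The membrane at those former division sites could be strained during digestion, or could retain an unusual lipid arrangement from cytokinesis. Either might expose phosphatidylserine without there having been a wound in the growing cell.

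Such a patch would be calcium dependent, would sit on a viable cell and would be faithfully counted by a blinded observer. The SDS control would also pass. Counts could then rise with age simply because each division adds a scar, giving exactly the expected result. Staining at scars is a risk and not a certainty, but it is quite clear that the draft cannot distinguish it from accumulated injury.

Finally, old mothers are larger, so even a constant density of patches, including any caused by preparation, would yield more per cell.

The paragraph should be revised before adoption. Add a chitin counterstain, such as calcofluor white, in a separate channel, and score patches at scars separately from those elsewhere. Report the latter per unit of scar-free surface, calling them Annexin V patches instead of wounds per cell. A rising density away from scars would support age-related membrane damage, whereas an increase confined to scars would not by itself establish wounding.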